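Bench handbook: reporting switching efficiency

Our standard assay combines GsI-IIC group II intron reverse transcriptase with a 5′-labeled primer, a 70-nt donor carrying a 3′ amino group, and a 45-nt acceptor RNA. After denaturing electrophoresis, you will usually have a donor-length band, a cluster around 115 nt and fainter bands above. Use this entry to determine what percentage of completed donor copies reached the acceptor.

1. Quantify completed, unswitched cDNA (U) and each longer region (I), since end-label intensity tracks molecule number.
2. Sequence every longer region, including 115 nt. Terminal or internal jumps onto blocked donors, and free primer initiating at template ends, can mimic acceptor products.
3. Use acceptor-independent amplification for this, or those mimics will be missed.
4. Score the fractions of all reads with a correctly primed, full donor copy (c), and with that copy continuing into acceptor (a), because only the latter deserve credit.
5. Report 100 × Σ(I × a) / [U + Σ(I × c)] as an estimate, because the weighting is unvalidated.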